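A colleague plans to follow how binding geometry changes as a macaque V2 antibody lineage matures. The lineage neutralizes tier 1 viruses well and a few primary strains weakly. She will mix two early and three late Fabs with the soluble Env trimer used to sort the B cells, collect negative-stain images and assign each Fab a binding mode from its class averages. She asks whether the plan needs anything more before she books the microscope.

The plan needs a second Env. Some V2 Fabs appear only on single protomers with one Env, even their own sorting bait, yet bind intact trimers of another. She could end up with no geometry and a mistaken story about a lineage that always destroys trimers.

She should add CH505.N156Q SOSIP, stabilized with a chimeric gp41, E64K and A316W. It gives intact complexes with at least two macaque lineages that neutralize as hers does. The case is stronger still if losing the N156 glycan makes her antibodies more potent.

Some N156 mutants bind PGT145 poorly and form more non-native particles, so she should test binding before using that column and confirm intact trimers by EM before adding Fab. She can then incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C, dilute, fix for 5 minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. An identically treated tube without Fab supplies the background protomer count.

I recommend booking the session for all five Fabs on both Envs.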